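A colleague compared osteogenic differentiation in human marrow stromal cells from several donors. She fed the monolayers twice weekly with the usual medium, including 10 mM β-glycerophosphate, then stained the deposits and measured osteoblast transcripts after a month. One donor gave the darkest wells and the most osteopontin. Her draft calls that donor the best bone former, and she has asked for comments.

Ranking by stain and markers is the natural first move, but these cultures probably received unequal phosphate. Release from β-glycerophosphate depends on donor, culture age and feeding, and phosphate itself shifts those markers. She should repeat with 3 mM sodium phosphate, pH 7.4, in its place. She should then measure calcium and phosphate colorimetrically in acid extracts of the layers. A molar ratio well below 1.63 suggests precipitation, which even infrared spectra can miss. Findings differ between labs, so she should confirm steady phosphate in her spent medium.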